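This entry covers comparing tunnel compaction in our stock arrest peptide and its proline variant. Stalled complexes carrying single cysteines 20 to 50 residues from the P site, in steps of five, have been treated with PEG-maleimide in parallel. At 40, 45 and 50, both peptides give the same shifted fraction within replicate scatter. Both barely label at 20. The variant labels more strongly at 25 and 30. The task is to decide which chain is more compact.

The natural first move is to compare shifted fractions directly and call the less labelled chain more compact. That is correct for this pair. It misleads when constructs level off at different values outside the tunnel, but these two share a plateau from 40 to 50.

1. Subtract background and calculate shifted/(shifted + unshifted) for each lane, because this removes differences in loading.
2. Compare the raw fractions at 25 and 30, because the peptides separate there. Dividing both by a common plateau would leave their order unchanged.
3. Check that the gap exceeds replicate scatter, since faint bands are hard to quantify.
4. Run the usual RNase release control, because a rise in labelling shows that the protected cysteines are able to react.
5. Report the stock peptide as more compact, since it remains protected at distances where the variant is becoming exposed.
6. Limit the conclusion to overall compaction. Protection cannot separate a short helix from diffuse shortening, and arrest strength needs its own assay because extended chains can still stall.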